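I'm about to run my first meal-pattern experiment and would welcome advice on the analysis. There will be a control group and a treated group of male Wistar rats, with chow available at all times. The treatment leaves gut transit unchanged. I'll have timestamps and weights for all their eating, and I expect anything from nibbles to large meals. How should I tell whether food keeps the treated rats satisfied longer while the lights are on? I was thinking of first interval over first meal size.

I would base the comparison on how full each rat is when it stops eating. For male Wistars feeding freely on chow with the lights on, fullness worked out from the intake record forecasts the next wait better than the satiety ratio you suggest. That ratio gets waits wrong across just the sort of broad size range you expect.

Find a long pause in each animal's record and call fullness zero there. At each later bout, take the square root of the fullness at the previous bout's end and subtract 0.00055 times half the seconds since eating stopped. Replace a negative answer with zero, square the result, and add the grams eaten in the new bout.

Next, pair the fullness at the end of each light-phase meal with the interval that follows. Pool the animals within each group and fit a straight line with an intercept. The points will be widely spread, so don't expect accurate forecasts of single waits.

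Finally, pick a fullness that both groups actually reach, and report the difference between their predicted intervals there as your treatment effect.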